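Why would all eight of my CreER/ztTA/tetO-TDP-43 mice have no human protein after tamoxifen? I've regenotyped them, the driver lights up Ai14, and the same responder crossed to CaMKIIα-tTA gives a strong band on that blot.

The ztTA step is the likeliest failure, since it is the one component your controls haven't tested. Despite its strong CAG promoter, ztTA can give no detectable responder expression with neuronal CreER drivers. Ai14 shows that CreER works, and the CaMKIIα-tTA cross validates the responder and blot. Why ztTA fails is unclear, but I'd consider these causes, in order:

1. The allele recombines but makes too little tTA in your cells. Expression from a nominally ubiquitous locus can fall well short of CaMKIIα-tTA. More tamoxifen won't fix that, so you would need another tTA source.

2. The stop cassette isn't being removed. Ai14 recombines unusually easily and can overstate what happens at other alleles. Try fresh tamoxifen at 75–100 mg/kg for five days, with a second course after recovery if your protocol allows.

3. Expression is too sparse or early for a blot. A small target population disappears in bulk lysate, so stain sections with a human-specific TDP-43 antibody about four weeks after induction.

4. Doxycycline is holding it off. Check the diet, and if these mice were raised on it, allow several weeks for washout.

The quickest way to separate these is to run PCR across the recombined junction using target tissue DNA, alongside the staining and an in situ for tTA RNA. Routine genotyping only shows that the allele is present. No excision points to the second cause, scattered TDP-43-positive cells to inefficient induction or dilution, and good excision with little tTA RNA to the first.

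Usefully, ztTA expresses lacZ before recombination. Run X-gal on sections from an uninduced carrier: if your target cells aren't blue, the locus is probably too quiet there. You can also inject AAV-Cre into ztTA/tetO-TDP-43 mice to bypass tamoxifen altogether.

Stop expanding this cross while you check. Unless you find a simple fix, I'd switch to ROSA-LNL-tTA (JAX 011008), which can work where ztTA fails, though expression may be modest. Alternatively, use a direct tTA driver with doxycycline until adulthood if one suits your cells, or a Cre-dependent tTA AAV if regional expression will do. Test any replacement linking line in the complete cross before rebuilding the colony, blotting about four triples each with and without tamoxifen, since success with a tetO reporter may not carry over to TDP-43.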